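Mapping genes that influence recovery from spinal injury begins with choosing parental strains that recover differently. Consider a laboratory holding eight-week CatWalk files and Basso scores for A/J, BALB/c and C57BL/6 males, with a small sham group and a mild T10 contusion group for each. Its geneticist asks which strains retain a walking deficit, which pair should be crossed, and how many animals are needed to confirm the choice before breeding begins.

Judge each strain on outcomes that can register its injury, and for A/J use girdle support first and four-paw support second. Uninjured A/J mice have a regularity index of only about 50%, together with abnormal print positions. A ranking by raw regularity confuses this natural gait with damage. A ranking by loss of regularity can make A/J seem resistant, even though it may recover worst. Either error would found the breeding program on the wrong trait.

1. Assign the remaining candidates. In BALB/c, look for reduced diagonal support, increased print position and lower regularity. In C57BL/6, look for increased print position and a wider hindpaw base. Stride length is unpromising in all three.

2. Express support as 100 × time on the relevant paws / total time analyzed. Girdle support counts moments when just the two forepaws or just the two hindpaws are down.

3. For each mouse with plantar stepping, average three or more uninterrupted crossings. Report any animals unable to step.

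4. Treat the existing files as a pilot. Compare each injured group with its own concurrent shams in two-sided tests, and demote measures on which the two resemble each other.

5. See whether differences survive adjustment for speed, since a slower pace raises multi-paw support.

6. Choose contrasting parents using both the gait results and the Basso scores. Different gait measures do not share a scale, so Basso scores supply the common comparison. A strain with a persistent open-field deficit should not be called recovered because one gait measure is unchanged.

7. Size the confirmation at roughly 16 × (SD/difference)² mice per group, using local estimates for each strain's chosen outcome. This provides 80% power at two-sided α = 0.05.

Evidence for these outcome rankings is narrow. Pilot them again before applying them to females, earlier time points or the offspring of the cross.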